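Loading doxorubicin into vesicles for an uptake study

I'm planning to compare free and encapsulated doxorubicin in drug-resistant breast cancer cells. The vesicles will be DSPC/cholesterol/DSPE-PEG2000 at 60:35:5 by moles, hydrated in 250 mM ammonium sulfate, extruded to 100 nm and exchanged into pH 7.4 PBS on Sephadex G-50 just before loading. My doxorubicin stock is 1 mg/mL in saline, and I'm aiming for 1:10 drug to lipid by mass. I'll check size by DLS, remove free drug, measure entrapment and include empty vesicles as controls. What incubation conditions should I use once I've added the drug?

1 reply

The temperature is mainly set by your lipid. Doxorubicin crosses the bilayer in its neutral form, then becomes protonated and trapped with sulfate in the acidic interior. DSPC melts at about 55 °C, and although 35% cholesterol largely smears out that transition, the membrane stays tightly packed at room temperature or 37 °C. Loading there would be slow, whereas around 60 °C the drug gets across within minutes.

Could that much heat collapse the gradient? It is unlikely with this composition. Cholesterol suppresses the leakiness seen near the transition, sulfate crosses very poorly, and the PEG lipid discourages aggregation. Ammonia does escape, but that is what keeps the interior acidic. Since you run the G-50 column immediately beforehand, the gradient also has little time to decay.

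Capacity looks comfortable too. A 1:10 mass ratio is roughly 0.13 moles of drug per mole of lipid. With perhaps 1.5 to 2 litres trapped per mole of lipid, complete uptake means about 65 to 90 mM drug inside, against 500 mM ammonium at the start. The saline stock is close to isotonic with PBS, so adding it creates no osmotic shock.

That leaves the external buffer, since doxorubicin can aggregate and degrade during prolonged warming in neutral phosphate. Here it is stored in saline and meets PBS only as loading begins, after which it moves quickly into an acidic compartment where it is more stable. The external pH of 7.4 helps by supplying the neutral form, and your entrapment measurement would reveal any meaningful shortfall. I see no reason to change buffers.

Warm the vesicles to 60 °C, add the drug, and hold the mixture at 60 °C for 30 minutes with occasional gentle mixing. Then let it cool to room temperature and carry on with free drug removal, DLS and the entrapment assay as you planned. I'm quite confident this will load well, probably at around 90% or better.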